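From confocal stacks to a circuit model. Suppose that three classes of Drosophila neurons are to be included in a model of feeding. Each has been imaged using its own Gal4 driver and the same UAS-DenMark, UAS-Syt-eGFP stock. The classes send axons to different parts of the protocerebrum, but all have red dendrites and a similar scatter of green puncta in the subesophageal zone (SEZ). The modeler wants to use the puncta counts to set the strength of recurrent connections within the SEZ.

A similar green SEZ pattern under three different drivers points to what the flies share, which is the reporter. This stock can stain the region aberrantly, apparently without Gal4. Counting that signal would give each class false outputs and could create a feedback loop that exists only in the model. Cleaner drivers and larger samples would leave the error intact.

The artifact has been described only qualitatively, and its cause and size are unknown, so no standard correction exists. Measure it by crossing the reporter to flies without Gal4 and processing their offspring alongside the experimental animals under identical staining and imaging conditions. Use the spread among these controls to set a threshold at each location. Then retain only puncta that clearly pass it and, in single optical sections, lie along branches mapped with a membrane marker. Treat the protocerebral sites likewise.

Pending these controls, model input in the SEZ and output in the protocerebrum, and mark local recurrence as undetermined. Puncta that survive support local output, although identifying their partners and connection strengths requires further evidence.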